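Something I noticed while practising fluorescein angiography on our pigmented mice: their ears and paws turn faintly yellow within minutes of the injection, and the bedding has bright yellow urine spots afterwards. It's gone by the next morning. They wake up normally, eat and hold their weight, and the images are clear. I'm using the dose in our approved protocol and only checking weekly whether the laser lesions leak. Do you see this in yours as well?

What you're seeing is normal and expected after fluorescein. The dye spreads through the body within minutes and shows wherever there is little fur or pigment, such as the ears and paws. The kidneys then clear it, which accounts for the bright urine. People having the same test also get yellowish skin for several hours and vivid urine for a day or so.

With the colour gone by morning, normal recovery, steady weight and clear images, there's no reason to change your approved dose. A week is also ample for clearance, so leftover dye won't affect your next leakage check.

A few habits are useful as you carry on:

- Put a note on the cage card so that animal care staff don't mistake the colour for jaundice or the urine for a problem.
- Take early and late images at the same times after injection each week, with the same camera settings, because leakage is judged by a lesion growing in brightness and size.
- Keep the mice warm and their corneas lubricated, since the lens can cloud quickly under anaesthesia.

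The yellow tinge is even a handy sign that the dye has been absorbed. If you ever get a dim angiogram and the paws haven't changed colour, suspect the injection before you adjust the camera.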